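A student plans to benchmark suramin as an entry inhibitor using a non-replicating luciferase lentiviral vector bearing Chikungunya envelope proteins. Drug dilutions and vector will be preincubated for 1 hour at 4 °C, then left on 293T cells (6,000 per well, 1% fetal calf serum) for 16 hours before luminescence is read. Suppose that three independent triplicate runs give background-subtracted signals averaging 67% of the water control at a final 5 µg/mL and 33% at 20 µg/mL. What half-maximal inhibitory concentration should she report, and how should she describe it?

Her two readings sit symmetrically around 50%, so interpolation on a log concentration scale puts the midpoint at their geometric mean, 10 µg/mL. They also imply a Hill slope close to 1, which is what a simple inhibition curve would give.

A fall in luciferase could reflect sick cells, and with only 1% serum there is little albumin to bind suramin, so more of it is free. To explain these data, however, toxicity would have to remove about a third of the cells' expression capacity at 3.5 µM and two thirds at 14 µM, within 16 hours. Suramin is a large, highly charged molecule that crosses membranes poorly, and its effects on cell growth generally need considerably higher concentrations or longer exposure. Even in low serum, toxicity is unlikely to move this estimate much. A viability reading under the same conditions would document that.

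Suramin can also inhibit purified enzymes, including reverse transcriptase, and the drug is present throughout transduction. Poor access to the cytoplasm makes this a less likely explanation than interference with the envelope or its attachment to cells, which is typical of polyanions. Luminescence alone does not identify the step, though, so she would need a matched vector with an unrelated envelope before claiming selectivity for Chikungunya, and delayed drug addition to confirm action at entry.

She should report an IC50 of about 10 µg/mL, or roughly 7 µM as the hexasodium salt, for inhibition of Chikungunya envelope-pseudotyped lentiviral transduction of 293T cells, consistent with entry inhibition. She should say that it was interpolated between 5 and 20 µg/mL from three independent runs, and give the preincubation, 1% serum and 16-hour exposure. The serum level matters for benchmarking because albumin binding is likely to raise the value in richer medium.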